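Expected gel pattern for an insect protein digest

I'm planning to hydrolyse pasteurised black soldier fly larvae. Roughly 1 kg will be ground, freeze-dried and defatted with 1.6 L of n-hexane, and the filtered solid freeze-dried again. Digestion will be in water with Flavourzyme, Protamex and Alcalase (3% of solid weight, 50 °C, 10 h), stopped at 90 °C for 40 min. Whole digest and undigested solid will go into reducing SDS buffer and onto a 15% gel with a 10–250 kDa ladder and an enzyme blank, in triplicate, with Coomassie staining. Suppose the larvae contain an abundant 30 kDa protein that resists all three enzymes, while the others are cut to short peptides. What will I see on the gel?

It helps to follow your 30 kDa protein through the process. It is heated during pasteurisation, dried and then soaked in hexane. Could that solvent remove it or bias the profile? It would have to carry most of the protein into the filtrate, but proteins are essentially insoluble in hexane, particularly from dry material. Anything denatured or precipitated stays in the solid you keep, and both lanes come from that same solid, so defatting should make little difference.

The protein then spends ten hours at 50 °C while its neighbours are cut apart, and by your premise it survives. During the 40 minutes at 90 °C, it may well unfold and aggregate. That could lose you the band if you spun the digest and loaded only the supernatant, but you are sampling the whole digest. Heating in reducing SDS buffer should release most material held by hydrophobic contacts or disulfides, with the chain still at its original length. Mix the slurry well before taking your aliquot.

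It could also become permanently cross-linked through the browning reactions these larvae undergo when ground. Most of it would have to react to erase an abundant band, however, and pasteurising first should greatly reduce the phenoloxidase activity responsible. At most I would expect a little material near the wells.

You should see many bands and some smearing in the undigested lane, including the 30 kDa band. The digest lane should be largely cleared, with one prominent band remaining at about 30 kDa, of broadly similar intensity if you load equal amounts of starting solid. The short peptides will run at the dye front or wash out during staining, perhaps leaving a faint smear below 10 kDa. Alcalase's subtilisin runs nearby, at roughly 27 kDa, but your enzyme blank at matched dilution will show its contribution, which should be faint beside an abundant larval protein.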